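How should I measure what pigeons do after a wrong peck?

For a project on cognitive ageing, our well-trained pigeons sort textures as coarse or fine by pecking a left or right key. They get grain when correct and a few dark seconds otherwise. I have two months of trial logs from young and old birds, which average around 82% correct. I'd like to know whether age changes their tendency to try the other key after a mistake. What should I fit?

Best answer: The natural first attempt is to regress every peck on the stimulus and earlier outcomes. But a bird that tunes out and hammers one key contributes so many errors that pooling can make switching look like repetition. An age difference might then reflect time spent off task.

Base your comparison on engaged trials. For each bird, fit a GLM-HMM, a hidden Markov model with a logistic stimulus-plus-bias rule per state. Compare one to four states on held-out sessions, restarting each fit several times. Label trials engaged when their posterior exceeds 0.8 for a state with a steep psychometric curve.

Then fit logit P(right) = session bias + texture terms + Σ(a_k·win_k + b_k·err_k) over seven lags from the original sequence. The predictors are past rewarded and unrewarded choices (right +1, left −1, otherwise zero). Negative b_k means switching. Report disengaged and pooled fits too.

Flat positive error weights, or repetition climbing over successive errors, suggest contamination. Evidence for reversal is limited, and splitting can itself create switching, so run simulated state-changing birds without history effects through everything.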